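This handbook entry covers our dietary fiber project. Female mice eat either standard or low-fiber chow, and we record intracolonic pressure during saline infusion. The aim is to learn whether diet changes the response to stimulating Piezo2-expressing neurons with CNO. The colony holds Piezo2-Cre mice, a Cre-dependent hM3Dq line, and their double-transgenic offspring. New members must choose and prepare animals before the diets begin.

Use Piezo2-Cre mice lacking the hM3Dq allele, and deliver the receptor only to colonic afferents.

1. Exclude double-transgenic females, because standard CNO doses kill them, and neither dose reduction nor intrathecal dosing has proved usable.
2. Inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colon wall to limit which neurons respond, allowing two months for expression.
3. Record before and after 2 mg/kg intraperitoneal CNO. Watch breathing, since safety evidence is limited.
4. Run identically prepared males as positive controls, because females may not sensitize on either diet.
5. Verify mCherry in T13–L2 and L6 ganglia, so that failed expression is not mistaken for biology.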